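Watch dendritic cells sorted from a mouse marrow culture devour antigen, and you might think them prodigious eaters. In cultures grown with the factor FLT3L, however, much of the eating is done by precursors wearing the same identifying proteins.

Dendritic cells can be the impostors, too. In the mouse abdomen, some apparently carry CD115, a protein taken to signify macrophages, and get entered in the wrong column. Whenever two populations share a badge, one is credited with the other's numbers or talents.

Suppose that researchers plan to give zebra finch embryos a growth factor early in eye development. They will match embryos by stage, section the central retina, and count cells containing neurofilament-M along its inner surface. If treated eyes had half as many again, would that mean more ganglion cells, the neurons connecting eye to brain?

Neurofilament-M is the badge here, and other fledgling neurons may be wearing it. The rise could reflect more neurons in general.

In chicks, precursors of every retinal neuron class briefly carry both this protein and another traditional marker, RA4. Some even migrate to the inner surface, so appearance and address prove nothing. Finches need their own check, by co-staining for AP2α, which marks many of the neurons called amacrine cells. The replacement to validate is the one used through chick day 6: count cells with the protein Islet1 but without Prox1. Near that stage, or if treatment hurries development, also discard those containing choline acetyltransferase, which exposes amacrine cells that would otherwise pass.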